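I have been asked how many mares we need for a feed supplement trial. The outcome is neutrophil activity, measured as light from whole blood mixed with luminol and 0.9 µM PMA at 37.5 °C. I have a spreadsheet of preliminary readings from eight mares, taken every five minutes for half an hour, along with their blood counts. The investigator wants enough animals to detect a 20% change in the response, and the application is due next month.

First I need fresh preliminary curves that run for at least 90 minutes. With this mixture, equine blood is expected to peak near 55 minutes. Half an hour suits pigs or deer, which peak at roughly 10–15 minutes, but my spreadsheet probably holds only the upward slope.

I could put its variance into a power formula today, but that variance mixes differences in speed with differences in strength. I would be sizing the trial for the wrong outcome, and extrapolation cannot reliably supply the missing peaks.

I will request new draws, start each within 30 minutes, and take readings five minutes apart beside buffer controls. The timing is not well established in healthy mares, so I will keep going if any curve has yet to fall.

Then I will divide by each draw's neutrophil count and fit a mixed model with a random intercept per mare and autoregressive errors. From those estimates I can simulate trials with a 20% change and find the number of mares that gives adequate power. The budget must also cover the longer instrument time.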